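Can a screening test ask too much? Gene editors sometimes use pairs of enzymes that each nick one DNA strand, but audition the guiding RNAs singly with an enzyme that cuts both. Useful guides get rejected, possibly because the audition requires a second cutting step that the real job never uses. Any surplus requirement gives a good candidate another way to fail.

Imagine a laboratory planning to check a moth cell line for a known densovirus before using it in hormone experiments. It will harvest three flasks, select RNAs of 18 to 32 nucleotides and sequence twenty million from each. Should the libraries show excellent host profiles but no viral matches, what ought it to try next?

This search also needs two things to be true: the target must be there, and something else must convert it into a detectable form. Where conversion fails, the target goes uncounted. The moth cells' chopping of viral RNA is the surplus requirement, so the laboratory might unwittingly study hormones in infected cells.

For moths this is a suspicion, but mosquito cells can carry densovirus persistently without yielding viral small RNAs, even when another infected stock of the line is full of them. More sequencing cannot find molecules that were never made. The next step is PCR on DNA from these very cultures, targeting two viral regions and a host gene, with positive and no-template controls. Until then, their infection status should be listed as undetermined.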